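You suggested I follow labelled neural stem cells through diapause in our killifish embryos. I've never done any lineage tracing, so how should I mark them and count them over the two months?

I'd label cells sparsely with a nuclear fluorescent protein and image the same embryos repeatedly. There should be very little division in diapause, so you're mainly asking whether cells persist and then divide again on exit.

Inject one-cell embryos with a Tol2 plasmid carrying H2B-GFP under a ubiquitin promoter, plus transposase mRNA, starting around 10 to 30 ng/µl each. Expression will be mosaic, so keep embryos with a few well-separated clusters in the neural tube. This doesn't specifically mark stem cells, so choose cells beside the ventricle and confirm their identity with Sox2 staining in siblings and at the end. Practise injecting first, using short, stiff needles for the tough chorion.

Induce diapause as you normally do, typically at about 20°C for turquoise killifish, and house embryos individually. Take confocal stacks at about 2 µm steps at entry and at two, four and eight weeks, then a few days after exit. An agarose well helps you reproduce the orientation. Count nuclei per cluster in Fiji with the files blinded, and treat the embryo as your replicate. Aim to finish with 15 to 20 embryos, starting with two or three times that many labelled ones, because some will die or resume development.

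Light and warmth can break diapause, so keep sessions brief and at the holding temperature, and image one control group only at the start and end. Stable counts suggest quiescence, but stain some siblings for phospho-histone H3 and cleaved caspase-3 to check that division isn't balancing death.

If clusters are too crowded, nuclear Dendra2 lets you photoconvert a few chosen cells, provided the red signal lasts. To follow descendants into adult fish, inducible Cre lines are better, but take months to establish.

Start with a two-week pilot on ten embryos, and image a few twice on the same day, remounting in between. The difference gives you your counting error, so you'll know how much apparent cell loss to believe.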